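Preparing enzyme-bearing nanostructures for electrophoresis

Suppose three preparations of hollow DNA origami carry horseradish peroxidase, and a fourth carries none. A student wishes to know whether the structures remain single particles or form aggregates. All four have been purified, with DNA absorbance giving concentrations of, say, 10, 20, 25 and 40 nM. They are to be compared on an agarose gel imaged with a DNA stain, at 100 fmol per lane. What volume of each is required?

Divide the amount wanted by the concentration obtained from absorbance. Since 1 nM equals 1 fmol/µL, the volume in microlitres is 100 divided by the concentration in nanomolar.

More work is needed when an origami concentration is used to predict a reaction rate. A mole of peroxidase-loaded origami may be far less or far more active than a mole of free enzyme, and findings vary among laboratories. Anyone planning a colour assay should therefore measure both rates per mole in the intended buffer and substrate, and scale the origami accordingly.

In this exercise, however, the signal comes from stained DNA. An empty structure contributes essentially the same stain as one containing a fully active enzyme, and absorbance counts both. It thus measures the very quantity that should be equal across lanes. Adjusting for catalytic activity would put unequal amounts of DNA on the gel and make the bands harder to compare.

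Take 10, 5, 4 and 2.5 µL respectively, bring each to 10 µL with folding buffer, add loading dye and run the gel.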